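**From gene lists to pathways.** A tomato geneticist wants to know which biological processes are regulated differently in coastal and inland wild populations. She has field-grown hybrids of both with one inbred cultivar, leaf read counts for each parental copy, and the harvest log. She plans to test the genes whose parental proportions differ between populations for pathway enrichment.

Enrichment inherits any bias in the gene list. Alleles can react differently as the day advances, so harvest order may alter more ratios than population does, making light or heat responses look divergent. First plot population against order. If collection was interleaved, fit log2(wild/cultivar) = population + block + team + cubic order within team, with precision weights. Count the genes responding to order, and use the adjusted population effects for enrichment. If one population followed the other, the list is confounded, and pathway claims must await a new, interleaved harvest.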